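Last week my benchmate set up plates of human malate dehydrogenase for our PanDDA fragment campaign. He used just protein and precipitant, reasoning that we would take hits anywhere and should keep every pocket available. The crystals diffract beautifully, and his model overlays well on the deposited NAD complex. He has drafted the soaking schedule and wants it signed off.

I would ask him to reset the plates with saturating NAD, trying 5 mM first. Keeping that pocket empty can leave its loops in different positions in each crystal, and PanDDA may then return mostly false events. Neither beautiful diffraction nor a good overlay excludes this. Wanting hits anywhere is no reason to risk the whole screen for one pocket he does not need, and the substrate site, interfaces and surface remain available. The benefit is not established for every enzyme, so he should check solvent-only soaks for recurring loop events before using the library.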